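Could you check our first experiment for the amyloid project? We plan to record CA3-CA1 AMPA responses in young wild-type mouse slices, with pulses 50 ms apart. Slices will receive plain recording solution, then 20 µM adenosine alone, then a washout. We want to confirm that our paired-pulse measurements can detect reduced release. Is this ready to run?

A deteriorating slice could also give shrinking responses, but your washout will distinguish that from a reversible drug effect.

You are inferring what terminals do from how receptors respond, which can mislead if a treatment alters both. Amyloid β may be such a treatment: by desensitizing AMPA receptors in advance, it might keep the ratio steady while release rises. That account is unreplicated, and labs differ over desensitization's normal contribution, so a flat ratio under amyloid needs checking by imaging.

These slices, however, receive only adenosine. Its suppression of release through presynaptic A1 receptors at this synapse is a textbook case in which the ratio works.

Go ahead as written. Obtain a stable baseline, apply adenosine until responses level off, and divide the mean second slope by the mean first slope for each period. Expect a smaller first response and a higher ratio, both recovering on washout.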